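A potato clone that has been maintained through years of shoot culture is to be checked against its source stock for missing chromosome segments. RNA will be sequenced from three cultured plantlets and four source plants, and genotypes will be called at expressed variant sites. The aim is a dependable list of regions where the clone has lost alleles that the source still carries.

Treat each plantlet as a separate comparison with the source. Cultured plantlets need not share a genotype, and a rule that all replicates must agree lets one plantlet veto a loss present in nine-tenths of the stock. This is documented for one chromosome of a triploid banana line, and potato should not be presumed exempt.

Select sites heterozygous in all four source plants, with depth above 10 and more than five reads per called allele. For each plantlet, plot the sites that become homozygous by chromosome position. Retain clusters covering neighboring genes, including those confined to one plantlet.

Confirm the clusters in genomic DNA, because silencing also removes alleles from RNA. One suggested scheme, never tested against others, estimates prevalence from the roots of about 50 plantlets. Since organs can differ within a plant, it adds several organs from each of three plants, with matching source controls.

Reserve the agreement rule for point markers that identify the cultivar, and build the list of lost segments plantlet by plantlet.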